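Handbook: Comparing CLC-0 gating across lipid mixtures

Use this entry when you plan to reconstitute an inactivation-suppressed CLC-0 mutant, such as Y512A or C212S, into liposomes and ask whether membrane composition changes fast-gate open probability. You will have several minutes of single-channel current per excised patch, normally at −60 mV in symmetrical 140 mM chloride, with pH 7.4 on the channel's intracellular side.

1. Choose C212S if possible. In oocyte patches under these conditions, Y512A frequently closes both pores, while C212S has essentially no closures beyond 100 ms. Treat that difference as something to check in liposomes.

2. View a copy of the trace filtered at 5 Hz to reveal long closures. Do not stop at deleting these. In oocytes, some extra closures last under 200 ms and resemble fast gating, which can lower apparent open probability (Po). They probably reflect the slow gate, although an extra closed state per pore could contribute.

3. Idealize a separate copy, filtered at 100 Hz, into three levels, because the heavier filter smears fast events.

4. Plot zero-current dwell times and confirm a fast time constant near 10 ms. At that value, fewer than 1% of fast closures outlast 50 ms.

5. With either mutant, remove zero-current events longer than 50 ms. Subtract them from total time too, or they will still depress Po. This limit is usable but has not been shown to be best, and briefer slow closures remain.

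6. Calculate Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂), where each T is the retained time with that many pores open. T₁ is halved because only one of two pores conducts.

7. Compare occupancies with (1−Po)², 2Po(1−Po) and Po² before and after removal. Together with the dwell times, this detects extra closures. It cannot identify the cause of brief ones, since independent pores with an extra state also match.

8. Report the fraction of time excluded and Po for limits from 40 to 100 ms, so readers can see whether the lipid comparison depends on your choice.

9. Decide for each mixture. If uncut data show one exponential and matching occupancies, analyze them whole. If only cut data pass, keep the cut. Where the fast time constant differs and uncut data fail, first try five times that constant. If a mismatch or clear second component persists, fit additional closed states.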